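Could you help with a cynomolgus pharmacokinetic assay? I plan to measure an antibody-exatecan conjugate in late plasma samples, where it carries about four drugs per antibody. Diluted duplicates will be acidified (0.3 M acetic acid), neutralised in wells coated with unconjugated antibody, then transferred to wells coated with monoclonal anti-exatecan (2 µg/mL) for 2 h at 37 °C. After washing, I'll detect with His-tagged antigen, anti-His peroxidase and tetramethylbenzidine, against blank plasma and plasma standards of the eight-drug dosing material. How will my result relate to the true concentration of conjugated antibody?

Calibration assumes that standard and sample behave alike, and yours differ twofold in payload. That would matter greatly if anti-exatecan generated the signal. Here it only captures, while detection counts antigen-binding sites. Four drugs still allow multivalent attachment over two hours, so capture should fall only slightly, unless many molecules carry just one.

Acid dissociation also assumes that an antibody's chains stay together, normally through interchain disulfides. An eight-drug cysteine conjugate lacks these, so acid could separate some chains and reduce antigen binding. However, your samples derive from that same reduced material, so identically treated standards should cancel much of the loss. A substantial upward bias would require both extensive acid damage and better survival of circulated molecules, for example through disulfides re-forming after deconjugation. Comparing standards with and without acid would show whether there is enough damage for that to matter.

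I would expect your result to approximate the true concentration of antibody carrying at least one exatecan, provided the standards go through every step. It should not halve because the loading has halved, so apply no twofold correction. It will not measure conjugated payload, which you would overestimate about twofold by assuming eight drugs per antibody.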